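Anyone seeing healthy stem cells a day after thawing might declare the freezing a success. Yet cells frozen in hydrogels can pass that inspection and later secrete less, stop growing and die, probably from injury caused by rapid cooling. Remaining intact is an easier test than continuing to work. Consider this in the following case.

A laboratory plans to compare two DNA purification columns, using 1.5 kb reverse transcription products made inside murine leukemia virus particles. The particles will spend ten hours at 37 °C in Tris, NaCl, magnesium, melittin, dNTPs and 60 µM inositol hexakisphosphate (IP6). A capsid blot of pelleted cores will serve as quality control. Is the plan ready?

Its quality control examines preservation alone, and well-preserved material can fail a harder task. Like next-day viability, the blot will be reassuring. However, there will be almost no long DNA to purify, and both columns could be wrongly rejected.

The plan needs another ingredient. Under these conditions, IP6 and dNTPs support efficient synthesis only with millimolar ribonucleotides, a requirement that remains unexplained. Include 6.7 mM ATP or CTP from a neutralized stock. Do not substitute GTP, UTP or more IP6, which protect cores but leave synthesis poor. Confirm the 1.5 kb product by endpoint PCR in a pilot before dividing material between the columns.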